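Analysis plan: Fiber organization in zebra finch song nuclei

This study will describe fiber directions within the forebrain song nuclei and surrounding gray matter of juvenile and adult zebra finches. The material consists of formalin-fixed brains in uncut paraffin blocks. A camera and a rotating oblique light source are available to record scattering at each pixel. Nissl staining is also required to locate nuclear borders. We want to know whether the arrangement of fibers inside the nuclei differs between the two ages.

Order of work. All primary measurements will come from sections still in paraffin. These scatter strongly and yield orientations in gray as well as white matter, probably because wax raises refractive index contrast around fibers. Routine xylene dewaxing would preserve measurable tracts while reducing the gray matter signal to noise. Nissl staining would restore it only in part. Both ages will therefore be compared before wax removal.

Preparation. Adjacent sections will be cut at about 5 µm, floated onto glass and dried below the wax's melting point. They will receive no xylene, alcohol, stain or solvent-based mountant. Bare glass will be cleaned of dust and inspected for scratches.

Acquisition. Illumination will be set at about 45° and advanced through 360° in 10° increments. Exposure will be chosen on the waxed section and held constant across angles, because stained-slide settings may saturate the camera.

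Calculation. Every frame will be divided by a blurred, normalized diffuser frame from the same angle. Peaks roughly 180° apart in each pixel's profile will be paired. In-plane orientation will be (φ₁ + φ₂)/2, modulo 180°, with multiple pairs recorded as crossings.

Release for staining. The advantage in gray matter rests on sparse, largely qualitative evidence, so it will be checked in our material. No slide will be dewaxed until its gray matter has been inspected for clear peak pairs and locally coherent orientations that recur in adjacent sections. Strong tract signal will not satisfy this requirement.

Anatomical reference. The same sections will then be dewaxed, stained, rescanned at a suitable exposure and aligned with their first scans. White matter orientations should agree between stages. Nuclear outlines will be transferred to the paraffin maps for the age comparison.

Interpretation. Signal that vanishes after processing will not be scored as fiber loss. Findings will be described as tissue orientations, since scattering cannot separate axons from other aligned structures.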